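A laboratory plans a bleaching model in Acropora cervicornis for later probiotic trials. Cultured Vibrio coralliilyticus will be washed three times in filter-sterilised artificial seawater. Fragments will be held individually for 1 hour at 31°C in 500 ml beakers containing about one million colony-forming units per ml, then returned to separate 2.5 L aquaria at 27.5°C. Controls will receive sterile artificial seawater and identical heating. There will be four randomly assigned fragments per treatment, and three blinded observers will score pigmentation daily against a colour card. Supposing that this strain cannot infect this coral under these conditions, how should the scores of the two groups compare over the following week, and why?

Colour scores track the algal symbionts and their pigment, which are lost under infection or sustained stress. Washing removes the culture medium and secreted proteases, leaving only the bacterial cells as a difference between treatments. Could their mere presence stress the coral? A million cells per ml is roughly the total bacterial density of ordinary coastal seawater, and one hour is too short for them to foul the beaker or appreciably deplete its oxygen. The brief warming is unlikely to cause bleaching, and both groups share it.

The two groups should therefore score alike all week, staying near their starting colour, with only small differences among fragments and observers.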